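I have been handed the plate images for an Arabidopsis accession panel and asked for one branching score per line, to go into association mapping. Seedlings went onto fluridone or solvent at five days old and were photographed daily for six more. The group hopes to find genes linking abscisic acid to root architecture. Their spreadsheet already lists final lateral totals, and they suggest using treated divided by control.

That quick ratio could give a strongly responding line the same score as an insensitive one. Fluridone increases laterals on root that predates transfer and decreases them on subsequent growth, so large changes can sum to nothing. Whole-root density would partly map elongation, and using just the new growth would lose any loci governing induction.

So I need two traits. I will copy each day-zero tip position onto the later images and record emerged laterals and length on either side. For each line and zone, my score will be the mean treated count minus the mean solvent count. Day three or four should suit, but I will inspect the daily curves because accessions may differ in pace. Elongation gets a separate column.

I also cannot label the hits as abscisic acid genes. The gain on older root seems to follow a passing auxin increase, and the inhibitor blocks carotenoid production broadly. I will request hormone add-backs and first-day root auxin measurements on contrasting lines before anyone chooses candidates.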